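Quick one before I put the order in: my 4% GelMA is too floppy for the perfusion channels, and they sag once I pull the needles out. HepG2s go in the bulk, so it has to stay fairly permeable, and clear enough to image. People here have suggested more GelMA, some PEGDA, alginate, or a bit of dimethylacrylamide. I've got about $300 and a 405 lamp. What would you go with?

I'd go with more GelMA, at about 7%. Stiffness rises steeply over this range, while the gel stays clear, adhesive and permeable enough for HepG2s near a perfused channel. Spend the money on GelMA with a high degree of methacrylation, around 80%, plus LAP if you don't have it, since Irgacure 2959 barely works at 405 nm. A gram makes about 14 mL.

Start with 0.1% LAP and roughly 10 mW/cm² for 60 seconds. Cast cell-free channels at 6, 7 and 8%, perfuse overnight at 37 °C, and take the lowest concentration that stays open. Include a 4% gel with double the exposure, in case undercuring is part of the trouble. Then check viability at 48 hours, especially far from the channels. At high cell densities, aim to keep cells within a few hundred micrometres of flowing medium.

PEGDA is my second choice if 8% still sags or the channels soften during longer cultures. Try 1 to 2% of a 3.4 kDa or similar grade in 5% GelMA. It cures with the same lamp and resists enzymatic breakdown, but check the blend for haze. Very short PEGDA is cheaper but harder on cells.

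Alginate is mainly useful if you also need viscosity for printing. Here it adds a calcium step, and those crosslinks gradually wash out. I'd skip dimethylacrylamide because the cells would be sitting in reactive monomer, most of which can still be free after a short cure. It is more toxic warm, so using it would mean curing and washing at about 4 °C, then rechecking viability and stiffness.

Pulling the needles may itself be collapsing the channels through adhesion and suction. Soak them in 1% BSA for 30 minutes beforehand, leave the far end open under a drop of medium, and twist gently as you withdraw so that liquid follows the needle in.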